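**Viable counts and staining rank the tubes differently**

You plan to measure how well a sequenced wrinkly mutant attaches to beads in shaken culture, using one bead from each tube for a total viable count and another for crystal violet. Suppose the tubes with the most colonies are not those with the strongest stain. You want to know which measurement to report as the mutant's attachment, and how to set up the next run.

Total counts and crystal violet both measure the whole attached population, so neither is specific to the mutant. They can disagree simply because dye also binds matrix and a clump forms only one colony. Before assigning either to the mutant, establish what is growing.

A wrinkly *Pseudomonas fluorescens wspF* culture can produce about one-third smooth colonies after a shaken overnight and a 24-hour bead assay. The basis is bench experience with a single clone of unmeasured initial purity. For other alleles, mutants or species, regard purity as unknown until you have plated them.

**Set up the next run as follows.**

1. Start triplicate overnights in 2 mL Queen's B medium with two 7 mm polystyrene beads. For *P. fluorescens*, use 28°C and 150 rpm.
2. Give each 10 seconds of sonication at 30% amplitude, and plate a diluted sample.
3. Subculture 1:100 into fresh medium with two beads for 24 hours under unchanged conditions.
4. Harvest one bead by vortexing for 2 minutes in phosphate-buffered saline. Plate dilutions on half-strength T-soy agar.
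5. Record smooth and wrinkly colonies separately for the inoculum and the harvest. This is the essential change, since it exposes any mixing, although it does not prevent it.

**Trace any smooth colonies.** They may be suppressors that spread overnight, or they may have been in the stock. Plate the stock beside overnights and bead harvests from three restreaked wrinkly colonies. Repurify the stock if it alone gives smooth colonies. If they recur, a shorter liquid preculture is the first thing to try, and a few should be sequenced before you call them suppressors.

**Report the measurements separately.** Leave crystal violet as whole-population biomass, because colony proportions cannot correct it. List wrinkly and total colony-forming units at both stages, and use wrinkly units per bead for the mutant's attachment.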